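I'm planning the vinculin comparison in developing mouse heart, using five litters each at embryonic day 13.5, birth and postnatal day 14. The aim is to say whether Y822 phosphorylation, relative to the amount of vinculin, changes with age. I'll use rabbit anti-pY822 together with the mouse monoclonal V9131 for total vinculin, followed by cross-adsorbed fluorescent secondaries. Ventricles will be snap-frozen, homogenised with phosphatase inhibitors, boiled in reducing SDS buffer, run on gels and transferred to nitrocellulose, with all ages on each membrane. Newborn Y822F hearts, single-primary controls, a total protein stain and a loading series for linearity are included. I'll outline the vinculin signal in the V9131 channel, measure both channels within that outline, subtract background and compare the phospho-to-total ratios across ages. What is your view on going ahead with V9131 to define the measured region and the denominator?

The obvious worry with a mouse monoclonal on mouse heart is that the anti-mouse secondary will also detect endogenous IgG, which could vary considerably between embryos and suckling pups. Your samples are boiled and reduced, though, so that IgG should run as heavy and light chains near 50 and 25 kDa, well away from vinculin at about 117 kDa. The control with only the rabbit primary, given both secondaries, would reveal anything left at that position.

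A denominator that stopped rising with the amount of vinculin would be more serious, because a saturated band at one age would inflate its apparent phosphorylation. That can happen when you load enough lysate to see a weak phospho signal, but your loading series tests exactly this. Within the linear range of both channels, a developmental rise in vinculin is what the ratio corrects for, and having every age on each membrane keeps blot differences from posing as age effects.

The outline could also enclose another phosphoprotein of similar size, or the rabbit antibody could bind vinculin regardless of phosphorylation. Loss of signal in the Y822F hearts would argue strongly against the first and offer some reassurance on the second, most directly at birth. Those hearts will also show whether V9131 binds comparably when the site cannot be phosphorylated. Cross-adsorbed secondaries and single-primary controls cover leakage between channels.

Heart also expresses metavinculin, whose share may change with maturation and which I would expect V9131 to recognise. Its extra 68 residues make it run above vinculin, so the total channel lets you see it and outline the main band as you intend. That channel is also the better guide because it should give a clear boundary even where phosphorylation is barely detectable, whereas outlining the phospho signal would let the result influence the area measured.

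I am fairly confident that this design will give you a sound relative comparison across the five litters per age. Go ahead with V9131 for both the region and the denominator.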